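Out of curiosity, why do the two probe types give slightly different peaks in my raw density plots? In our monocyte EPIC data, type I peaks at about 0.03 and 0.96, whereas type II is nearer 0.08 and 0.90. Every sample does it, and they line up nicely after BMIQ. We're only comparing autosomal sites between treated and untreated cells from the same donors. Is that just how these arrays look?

Yes, that is how these arrays look, and your peak positions are typical.

Type I probes use two beads per CpG, one for the methylated sequence and one for the unmethylated, both read in the same colour. Type II probes use a single bead and distinguish the states by single-base extension, with methylated read in green and unmethylated in red. That design is more affected by background and differences between the channels, which pull beta values in from the extremes. Type I probes also sit more often in CpG islands, so the peak heights differ for biological reasons too.

BMIQ maps the type II distribution onto type I, so the alignment you see means it has done its job. Your comparison is also well protected, since each probe is compared with itself within a donor. Carry on with M values in limma, including donor in the design, and report effect sizes as differences in beta.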